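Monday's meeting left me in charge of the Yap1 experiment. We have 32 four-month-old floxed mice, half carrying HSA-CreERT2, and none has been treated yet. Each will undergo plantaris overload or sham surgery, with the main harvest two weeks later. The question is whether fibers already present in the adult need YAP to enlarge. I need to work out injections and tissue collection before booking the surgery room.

The skeletal actin promoter becomes active in differentiating satellite cell progeny, so this driver is dependably fiber-restricted only while satellite cells are quiescent. Dosing during overload could remove Yap1 from progenitors, probably ahead of fusion. Failed fusion could cost over half the growth, which I would wrongly assign to fibers.

I'll therefore inject on days −18 through −14 and stop for good, with surgery on day 0. Unoperated muscle will give me the deletion efficiency, e.

Fusion will bring some Yap1 back, and my job is to measure it. I'll use in situ hybridization and calculate the unrecombined fraction of myonuclei, 1 − e × N0/N1, from nuclei per fiber in sham (N0) and overloaded (N1) muscle. If much expression returns, normal growth in fiber area won't show that YAP is dispensable.

Support for this precaution is indirect, and findings vary between labs. I'll reserve mice for day 5 and test sorted myogenic cells, differentiating ones included. If they show tamoxifen-dependent recombination, my washout needs lengthening.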